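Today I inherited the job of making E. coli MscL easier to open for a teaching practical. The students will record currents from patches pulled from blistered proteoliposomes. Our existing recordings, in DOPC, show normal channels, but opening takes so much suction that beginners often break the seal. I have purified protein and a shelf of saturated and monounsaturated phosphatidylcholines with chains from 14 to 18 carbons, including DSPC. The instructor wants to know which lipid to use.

I remember that choosing by thickness can backfire in nanodiscs, where cool-assembled DSPC favors expanded MscL and thinner lipids leave it closed. The suspected cause is a scaffold fixing the area available to too few lipids. These students will patch liposomes, which have no scaffold. Ordinary hydrophobic matching applies, so a thinner fluid bilayer should make the flattened open state easier to reach. DSPC would simply form a stiff gel at room temperature.

1. I'll choose the monounsaturated 16-carbon lipid, which stays fluid on the bench, and keep DOPC as my reference.
2. I'll dry each lipid under nitrogen, remove residual solvent under vacuum, hydrate the film in buffer and sonicate it.
3. I'll destabilize the vesicles with detergent and add channel at the ratio used for our existing recordings. After an hour of mixing, I'll remove detergent with adsorbent beads.
4. I'll pellet the proteoliposomes, spot them on glass, dehydrate them and rehydrate them overnight in the cold.
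5. I'll induce blisters in our magnesium-containing recording solution and excise patches with pipettes of matched size.
6. Holding voltage constant, I'll ramp the suction and note the pressure at the first full opening. I'll confirm that the conductance is normal and that channels close on release.
7. I'll repeat this across independent preparations. Because pressure thresholds depend on patch shape, I'll image the patch where possible and calculate tension as T = Δp × r/2, where Δp is the pressure difference and r is the radius of curvature.
8. I'll also note when each patch ruptures, since thinner membranes can be more fragile.

If the shorter lipid leaves a wider margin between opening and rupture, I'll recommend it. If its seals are poor, I'll blend it with DOPC and check again.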